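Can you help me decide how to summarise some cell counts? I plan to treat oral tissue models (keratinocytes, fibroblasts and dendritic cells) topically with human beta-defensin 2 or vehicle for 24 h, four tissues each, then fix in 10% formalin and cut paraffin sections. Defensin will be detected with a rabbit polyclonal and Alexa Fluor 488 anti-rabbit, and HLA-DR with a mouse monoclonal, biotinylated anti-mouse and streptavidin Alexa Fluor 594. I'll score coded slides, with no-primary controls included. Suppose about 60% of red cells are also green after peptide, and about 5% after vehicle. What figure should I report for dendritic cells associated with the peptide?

Let's start with what each colour tells us. Red marks HLA-DR, and we are treating that as a dendritic cell label. Keratinocytes and fibroblasts can express HLA-DR, but they generally need interferon gamma to do so. Our model has no T cells to supply it, so substantial mislabelling is unlikely.

Next we consider green. The antibody recognises the tissue's own beta-defensin 2 as well as the applied peptide. The vehicle tissues put endogenous staining and background together at about 5%. To explain 60%, treatment would have to induce a large amount of new defensin specifically on or around these cells. Some induction is possible, but the applied peptide is the much simpler source.

We should also ask whether green from neighbouring keratinocytes merely overlaps red cells within the section. That would matter if the epithelium were diffusely bright, which we can see while scoring. Counting signal within the outline of a nucleated red cell keeps it manageable. Overlap would not establish internalisation, but we are only claiming association.

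So we report that about 60% of HLA-DR-positive dendritic cells were defensin-positive after treatment, against about 5% with vehicle, an increase of about 55 percentage points. We calculate the percentage for each tissue and give the mean and spread for the four in each group. If we need one figure attributable to treatment, it is 55 points, with both raw percentages shown beside it.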